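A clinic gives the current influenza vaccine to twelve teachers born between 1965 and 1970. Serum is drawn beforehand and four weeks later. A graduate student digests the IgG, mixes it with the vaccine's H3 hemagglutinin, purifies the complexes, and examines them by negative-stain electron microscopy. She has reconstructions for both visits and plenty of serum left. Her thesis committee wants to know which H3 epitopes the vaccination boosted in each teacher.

**Question 1. Why might her reconstructions give an incomplete answer?**

The teachers carry memory B cells raised against earlier H3 strains. Avidity lets the vaccine activate these cells even when each receptor binds it weakly. Monovalent Fabs lack that help and may dissociate once free Fab is removed. With no rebinding, the fraction left after time t is exp(−k_off × t). Over 30 minutes, an off-rate of 0.0001 per second leaves 84%, whereas 0.01 per second leaves essentially none. A boosted antibody could thus be invisible on the vaccine H3 yet clear on an older one. Longer incubation does not change this.

**Question 2. What experiment should she run?**

Above all, she should map both visits on H3 trimers from the teachers' past as well as on the vaccine trimer. Strains from around 1972 and 1997 are reasonable choices. Each needs its own reactions because strains cannot be told apart in stain.

Each reaction takes about 500 µg of Fab/Fc digest and 10 µg of trimeric ectodomain, left for 16–20 hours at room temperature. After size exclusion, she should stain at about 20 µg/mL with the same short delay every time. She then collects 100,000–400,000 particles per complex, judges occupancy from side views, and resolves adjacent epitopes by three-dimensional classification. She compares visits antigen by antigen and merges all sites that emerged or grew. The counts are not titers, since affinity also shapes them.

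**Question 3. Suppose a site shows up only on the 1972 trimer. Was it recalled?**

It is a candidate only if it rose above baseline on that same trimer. Direct support for this approach is limited, and its yield within a subtype is unknown, so she should run competition assays on the paired sera. Ideally, she would also isolate a matching monoclonal and measure its Fab kinetics on both trimers. Weaker but real binding to the vaccine H3 supports recall. To image that interaction, she can incubate a threefold molar excess of its Fab with antigen for an hour and omit size exclusion.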